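A growing population tends to fill with whichever members carry the lightest load. Virologists meet this when counting integrated HIV reporter copies in dividing T cells. Cells expressing viral genes are probably outgrown, so untreated cultures lose copies, and a drug that both blocks integration and silences the virus can look ineffective a week later.

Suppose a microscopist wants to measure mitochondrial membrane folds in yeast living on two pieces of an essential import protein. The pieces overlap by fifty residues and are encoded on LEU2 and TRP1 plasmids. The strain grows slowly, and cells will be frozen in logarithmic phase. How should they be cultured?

Again, generations pass between imposing a burden and observing it, giving unburdened cells time to spread. Split-protein cells correspond to the virus-expressing ones. Their rivals have regained the whole protein, probably by recombination across the overlap, and would make the membranes look misleadingly healthy.

An earlier harvest helps the virologist, but here one night without selection can restore full-length protein. The microscopist should select for both plasmids from the first plate to the last flask, although survival appears to require them already. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan. Immunoblot part of the culture, and image only batches without detectable full-length protein.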